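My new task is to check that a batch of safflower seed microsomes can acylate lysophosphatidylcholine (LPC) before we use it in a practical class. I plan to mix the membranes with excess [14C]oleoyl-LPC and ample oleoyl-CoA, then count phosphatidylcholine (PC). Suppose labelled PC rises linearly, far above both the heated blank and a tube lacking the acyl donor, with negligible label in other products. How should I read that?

Would that much LPC mislead me? It could if I were looking for transacylation in membranes given no acyl-CoA, where sparse evidence suggests that a large dose can yield mostly free fatty acid. But I am supplying oleoyl-CoA and measuring the acylation it drives, and excess LPC can work well for that. The tube without donor would confirm the dependence, and with other products negligible, PC would capture the activity. I will keep the dose, take the rate from the blank-corrected slope, and pass the batch as active if it behaves this way.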